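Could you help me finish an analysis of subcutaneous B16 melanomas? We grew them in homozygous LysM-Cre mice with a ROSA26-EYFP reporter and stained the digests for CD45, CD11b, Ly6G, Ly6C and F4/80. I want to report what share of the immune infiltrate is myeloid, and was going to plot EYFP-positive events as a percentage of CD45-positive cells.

That plot could badly undercount myeloid cells. Even with homozygous Cre, tumor labeling can fall far below healthy blood levels, to roughly a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells. Count by surface markers instead.

Those estimates reflect one mammary model, and other labs' results vary, so check your melanomas. Measure EYFP within each marker-defined population against a Cre-negative tumor bearer. Include matched blood and lung, expecting better labeling of lung neutrophils and almost complete labeling of alveolar macrophages if the system works.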